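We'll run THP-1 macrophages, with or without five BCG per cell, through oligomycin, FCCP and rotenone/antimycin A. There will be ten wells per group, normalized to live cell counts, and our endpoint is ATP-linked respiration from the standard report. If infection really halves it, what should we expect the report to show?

Cell loss during infection is the obvious worry, but your live cell counts account for that.

A subtler issue is that the report estimates background after treatments that can change it, passing the error to any result that depends on that estimate. In heavily infected macrophages, consumption after FCCP and the inhibitors can overshoot baseline, probably through an oxidative burst. Basal respiration and proton leak can then turn negative, which is why they need a background from matched FCCP-free wells.

Your traces may well show that overshoot, but it cannot reach your endpoint. ATP-linked respiration is basal respiration minus leak, so the same background cancels, leaving two readings taken before any FCCP arrives. Expect about half the control value, within ordinary scatter. Run the plate as planned, and use the last baseline rate minus the minimum after oligomycin.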